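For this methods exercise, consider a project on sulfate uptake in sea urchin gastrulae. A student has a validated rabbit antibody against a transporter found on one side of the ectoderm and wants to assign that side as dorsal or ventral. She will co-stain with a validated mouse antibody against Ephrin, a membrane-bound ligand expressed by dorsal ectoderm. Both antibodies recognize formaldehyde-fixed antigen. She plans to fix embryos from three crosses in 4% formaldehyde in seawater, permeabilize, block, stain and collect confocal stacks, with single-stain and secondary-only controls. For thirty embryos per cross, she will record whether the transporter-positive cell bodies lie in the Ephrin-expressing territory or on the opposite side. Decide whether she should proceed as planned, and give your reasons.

The assignment rests on Ephrin being a trustworthy landmark, so I want to see whether its staining could point to the wrong side. A secreted ligand might accumulate far from the cells that make it, but this one is membrane-bound and stated to be dorsal. Membrane proteins can travel along cell processes, which might blur the border. That would hardly move the main territory across the embryo, though, and she is scoring cell bodies against a broad domain.

Could the preparation destroy one signal? Two antibodies sometimes need incompatible fixatives, but both of these recognize formaldehyde-fixed antigen. Detergent can extract membrane components, yet she crosslinks first, and serious loss would give her an unreadable embryo rather than a convincing reversal.

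False overlap would be more dangerous, because it would read as dorsal. However, rabbit and mouse primaries can be detected separately, her single stains will expose bleed-through, and the secondary-only samples will show background. I know that pigment cells settle in the dorsal ectoderm of sea urchins, but any autofluorescence from them would appear in those same controls as scattered cells.

What if the transporter is ventral, and she is relying on the mere absence of Ephrin around it? She will have the Ephrin-positive side in the same embryo, so she can see directly that the two territories face each other. A single image could superimpose the near and far walls, whereas confocal stacks of something as small and clear as a gastrula should separate them however it lies.

That leaves sampling. Ninety embryos from three crosses are ample for a choice between two sides, and recording them by cross will reveal an abnormal batch. She is also claiming only a location, so she has no need to perturb the axis or demonstrate sulfate transport.

None of these objections survives the details of her design, and I am confident that it can give a clear assignment. She should proceed as planned, calling the transporter dorsal if it shares the Ephrin territory and ventral if it lies opposite.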